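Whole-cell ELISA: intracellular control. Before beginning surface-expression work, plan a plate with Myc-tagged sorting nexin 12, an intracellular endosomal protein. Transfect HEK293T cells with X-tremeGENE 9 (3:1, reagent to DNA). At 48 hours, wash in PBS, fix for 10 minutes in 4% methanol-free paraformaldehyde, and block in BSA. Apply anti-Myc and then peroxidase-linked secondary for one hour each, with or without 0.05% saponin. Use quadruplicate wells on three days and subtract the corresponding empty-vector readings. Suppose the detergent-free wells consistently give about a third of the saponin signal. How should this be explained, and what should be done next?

The cells are fixed before they meet antibody, and paraformaldehyde, even without methanol, can leave some plasma membranes permeable. Sorting nexin 12 faces the cytosol, and empty-vector subtraction has removed nonspecific background, so the signal means antibody is getting inside.

Could X-tremeGENE 9 have opened the membranes instead? At a routine 3:1 ratio, any disturbance is transient and should have resealed long before 48 hours. Most dead cells wash away, and the remainder are very unlikely to supply a third of the total signal consistently. Partial permeabilisation during fixation is the reasonable explanation, and it would make intracellular protein count as surface protein in later assays.

For surface measurements, apply anti-Myc to live cells at 4°C to prevent endocytosis, wash thoroughly, and only then fix and add secondary antibody. Keep fixed, saponin-treated wells for total expression, and include a protein with an extracellular Myc tag as a positive control. Proceed once the live-labelled sorting nexin 12 wells read close to empty vector.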